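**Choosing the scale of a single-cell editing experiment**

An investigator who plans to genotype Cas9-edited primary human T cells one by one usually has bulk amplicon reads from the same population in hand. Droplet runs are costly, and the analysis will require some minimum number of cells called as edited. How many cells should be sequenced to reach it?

The bulk rate can promise too many calls where long deletions abound. At one such PDCD1 site in these cells, Tapestri reports markedly fewer edited alleles than bulk, and deletions above roughly 40 bp are depleted. The gap alone does not show which assay is right.

For targets rich in long deletions, take the proportion of all bulk reads with small indels as an uncalibrated first estimate. Before scaling up, measure one edited pool both ways and compare indel-length histograms normalized to all alleles. Where only long deletions are deficient, beyond replicate variation, let the measured single-cell rate set the scale.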